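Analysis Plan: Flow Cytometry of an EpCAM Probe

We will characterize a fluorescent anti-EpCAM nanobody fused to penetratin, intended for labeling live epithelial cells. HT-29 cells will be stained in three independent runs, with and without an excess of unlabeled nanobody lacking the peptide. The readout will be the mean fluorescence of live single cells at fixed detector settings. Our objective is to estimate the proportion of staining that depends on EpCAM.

Each cell's fluorescence combines autofluorescence, probe captured by EpCAM, and probe held through other contacts. Unlabeled nanobody may reduce both kinds of probe binding. Lost fluorescence therefore cannot be equated with EpCAM staining or treated as its lower limit.

Every run will accordingly include EpCAM-knockout HT-29 cells, with and without competitor, matched for cell number, concentrations, time and temperature. Fluorescent nanobody without penetratin will pass through the same four conditions to confirm nearly complete blocking and negligible knockout staining.

Using linear intensities, the primary estimate will be:

EpCAM signal = (wild-type alone − wild-type competed) − (knockout alone − knockout competed).

We will divide this by uncompeted wild-type fluorescence, less autofluorescence, and propagate the uncertainty of every term. If competed wild-type cells remain brighter than competed knockouts, we will titrate the competitor on both and label the estimate approximate.

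The rationale comes from sparse radiotracer evidence at 37 °C, and the effect is untested at 4 °C. We will therefore inspect the knockout pair at each staining temperature, and use simple subtraction only where competitor leaves it unchanged.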